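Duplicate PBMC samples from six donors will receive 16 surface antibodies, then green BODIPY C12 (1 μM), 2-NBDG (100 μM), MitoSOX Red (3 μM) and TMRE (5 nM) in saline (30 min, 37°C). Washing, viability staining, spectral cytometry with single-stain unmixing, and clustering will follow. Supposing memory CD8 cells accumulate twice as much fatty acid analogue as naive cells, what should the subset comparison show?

Your cells will be coated with antibodies and then spend half an hour warm in saline with little fuel, so I would first consider whether they change state during loading. Resting T cells have modest energy needs and generally tolerate that interval. If the panel includes anti-CD3, some signalling and receptor internalisation may occur, but substantial metabolic remodelling takes hours, and naive cells will not acquire a memory phenotype. Both subsets share the same tube and fatty acid supply. During washing and viability staining, much of the analogue should stay in membranes and lipid pools, so erasing a twofold difference would require strongly subset-selective loss. That is unlikely with prompt acquisition.

The other concern is interference among the probes. Green BODIPY and 2-NBDG overlap, but their emission peaks, near 510 and 540 nm, and their excitation profiles differ enough for spectral unmixing with matched single-stained cells. BODIPY is also much brighter, so unmixing error is more likely to trouble the 2-NBDG measurement than the fatty acid one. MitoSOX and TMRE mainly overlap with each other, and 5 nM TMRE is too little to cause appreciable quenching or mitochondrial inhibition. Interference would need to remove about half the memory signal selectively, or add a background comparable to the BODIPY signal itself, to seriously obscure the difference. Neither is likely, and comparing BODIPY alone with the full cocktail would confirm that.

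You should see memory CD8 clusters with roughly twice the background-corrected BODIPY C12 fluorescence of naive CD8 clusters, with overlapping single-cell distributions and some variation between donors. Define the subsets by surface markers, average the duplicates, and compare median intensities on the linear scale within each of the six donors. Report this as greater fatty acid analogue accumulation, since the probe does not by itself measure oxidation.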